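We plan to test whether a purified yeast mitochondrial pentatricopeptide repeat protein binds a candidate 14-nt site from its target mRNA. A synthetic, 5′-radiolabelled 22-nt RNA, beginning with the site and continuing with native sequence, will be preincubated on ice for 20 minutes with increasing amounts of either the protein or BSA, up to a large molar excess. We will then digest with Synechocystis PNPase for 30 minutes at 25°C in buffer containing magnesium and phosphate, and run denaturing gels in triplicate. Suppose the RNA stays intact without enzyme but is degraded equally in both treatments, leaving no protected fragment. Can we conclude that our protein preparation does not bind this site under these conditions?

The gel reports whether a labelled 5′ fragment survives 30 minutes with a processive 3′-to-5′ exonuclease. For that to happen, your protein must bind the RNA, stop the enzyme, and keep doing so for most of the incubation. Failure at any of those steps gives the same empty lane.

Several explanations are reasonably well covered. Intact RNA without enzyme argues against spontaneous breakdown, and digestion in the BSA samples shows that the nuclease works. The label is on the correct end to reveal a protected site. The eight nucleotides beyond the site offer PNPase little room next to a bound protein, but that would tend to preserve full-length RNA, so it cannot explain equal degradation. A large protein excess helps compensate for a partly inactive preparation, although occupancy also depends on its absolute concentration relative to the dissociation constant.

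What remains is a protein that binds but makes a poor barrier. A complex with a lifetime of a minute can have nanomolar affinity, yet it would release its RNA many times during your digestion, and each release offers a chance of irreversible degradation. PNPase might also dislodge the protein as it advances. Preincubation on ice prevents neither event at 25°C, and triplicates would simply reproduce the loss. Some pentatricopeptide repeat proteins do block exonucleases, but that is not a necessary consequence of binding, and nothing here establishes that your yeast protein can stop this cyanobacterial enzyme.

The risk of a false negative is therefore substantial, and you could conclude only that the preparation gives no detectable protection from PNPase under these conditions. To answer the binding question, titrate the protein against the same RNA in the same buffer without nuclease, using a gel shift or filter-binding assay, and include a scrambled-site RNA to judge specificity.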